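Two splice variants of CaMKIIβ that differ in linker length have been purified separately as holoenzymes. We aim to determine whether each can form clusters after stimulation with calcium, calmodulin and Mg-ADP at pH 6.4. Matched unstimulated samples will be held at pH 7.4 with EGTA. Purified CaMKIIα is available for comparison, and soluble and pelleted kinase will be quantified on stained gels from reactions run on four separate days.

**Fractionation.** After stocks have been pre-cleared (100,000 × g, 45 min, 4 °C), stimulated and unstimulated reactions will be divided into equal volumes. One set will receive the decisive spin of 100,000 × g for 30 min at 4 °C. The other will receive 16,000 × g.

**Rationale.** Most β clusters sediment too slowly for the lower force, possibly owing to small size or loose packing. Successful pelleting of α at that force therefore cannot validate a negative result for either variant.

**Endpoint.** We will tabulate pellet/(pellet + supernatant) for both conditions and the stimulated-to-unstimulated ratio, pairing samples by day. Unstimulated tubes account for free holoenzyme brought down by the harder spin. Should they lose most of their kinase to the pellet, we will inspect the stock and repeat with a briefer spin.

**Interpretation.** A rise at both forces will indicate large clusters. A rise at 100,000 × g alone will suggest smaller or less dense clusters. No rise will be reported as "not detected," because this force is a working choice that has not been optimized.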